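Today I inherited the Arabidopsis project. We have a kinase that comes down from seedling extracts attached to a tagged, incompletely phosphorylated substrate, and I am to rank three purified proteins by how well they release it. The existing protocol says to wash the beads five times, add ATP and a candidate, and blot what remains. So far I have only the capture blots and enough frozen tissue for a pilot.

What will be in the active site after five washes? Catalysis leaves ADP there, but it could be gone by then. If a candidate works by speeding ADP departure, an empty kinase would let ATP straight in, and that candidate would score no better than my control. I might then waste weeks chasing a lost partner.

So I will preload half the beads with 10 µM ADP and 10 mM MgCl₂, extending the incubation until ATP-only release bottoms out, and skip further washes. Both halves get buffer, 100 µM ATP, each candidate, or candidate plus ATP. Since the nucleotides compete, I must titrate their ratio and then fix it.

I will sample over 15 minutes at 16 °C, normalize kinase to substrate and time zero, and rank candidates by how much they accelerate release from loaded beads over ATP alone.

The precedent is just one animal complex, so any hit needs a direct ADP dissociation measurement. If loading does nothing, ADP departure may not be limiting, and I will consider partners, membranes and phosphatases.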